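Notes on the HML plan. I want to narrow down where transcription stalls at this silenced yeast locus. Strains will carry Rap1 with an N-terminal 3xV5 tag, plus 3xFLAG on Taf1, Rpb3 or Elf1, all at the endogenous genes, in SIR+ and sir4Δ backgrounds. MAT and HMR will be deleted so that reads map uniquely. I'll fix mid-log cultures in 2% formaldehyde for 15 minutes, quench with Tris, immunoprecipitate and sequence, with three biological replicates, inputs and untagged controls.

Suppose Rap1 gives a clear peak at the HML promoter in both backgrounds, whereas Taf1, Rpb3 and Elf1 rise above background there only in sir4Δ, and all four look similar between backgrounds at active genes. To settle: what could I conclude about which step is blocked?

The conclusion would be that Sir-dependent silencing acts after activator binding, but at or before stable recruitment of TFIID and assembly of the preinitiation complex.

Rap1 occupies the promoter in both backgrounds, so silent chromatin does not simply exclude every protein, and loss of this activator cannot explain the repression. Taf1 reports TFIID, and its absence in SIR+ places the block early. Rpb3 agrees, since a polymerase that was recruited and then stalled should leave a promoter-proximal peak even without signal over the gene body. Elf1 travels with elongating polymerase, so its absence follows from the earlier block. All three appear in sir4Δ, which shows that they are detectable at this locus when it is active. With MAT and HMR deleted, those reads can be assigned to HML.

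Could the tags be crippling the proteins and creating this pattern? A tag defect would have to prevent binding only at HML and only in SIR+ cells. Each tagged protein is the same in both backgrounds, occupies active genes similarly in both, and reaches HML when silencing is lifted. Rap1, Taf1 and Rpb3 are also essential, so growth with the tagged version as the only copy means that they retain substantial function. Tagged Rap1 evidently still supports silencing, given that polymerase is excluded in SIR+. Tag impairment is therefore not a credible explanation, and the interpretation stands.

The resolution of the claim is stable occupancy. ChIP averages over cells and can miss fleeting contacts, so these data would not distinguish TFIID never arriving from TFIID arriving and leaving quickly. Both place the block at the same early stage.

Wording for the write-up: at silenced HML, Rap1 binds its promoter site, but TFIID and Pol II are not detectably recruited, which supports a block before preinitiation complex formation and argues against a stalled polymerase.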